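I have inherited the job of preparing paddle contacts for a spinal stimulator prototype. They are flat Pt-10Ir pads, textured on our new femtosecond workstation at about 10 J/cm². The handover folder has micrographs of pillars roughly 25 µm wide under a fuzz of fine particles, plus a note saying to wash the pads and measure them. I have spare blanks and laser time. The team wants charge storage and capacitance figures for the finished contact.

The fuzz has to go, since it adds charge storage that disappears as particles detach. My reflex is ethanol sonication, but on this texture one minute can break off pieces as large as 5–10 µm. I would get low figures from pads that still looked beautiful. I will use a CO₂-snow jet, which stabilizes about as well and generally keeps more performance. Even that removes pieces up to 2–4 µm when applied after lasing.

First I will clamp each pad and aim the nozzle at the laser spot, about 30° to the stage.

Timing needs a decision. Spraying after each segment leaves ablation alone and is favored around 2–4 J/cm². At my fluence, spraying during lasing may do better, although it costs roughly a sixth of the effective fluence and smooths one side of the pillars. I will try both and measure the laser energy through the jet.

To set distance and duration, I will image the same spots before and after spraying at 1,000×, 5,000× and 20,000×, measure missing features, and take the mildest setting that clears the fuzz. Simultaneous spraying needs separate pads for comparison.

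Then at least three pads per condition, including uncleaned controls, get 45 cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.

Cleaned surfaces should change much less during cycling than controls. Ordinarily I would reconstruct root-mean-square height and developed area ratio from SEM pairs at 0° and 15°, but that is unreliable on texture this deep, so I will compare images directly. Gray patches could be dried saline.

Among stable pads, I will choose by ∫|I|dt over one cycle and Randles-fit capacitance, each per geometric area. Impedance at 1 kHz will barely distinguish them. This approach rests on short saline tests of few electrodes, so I will claim nothing about implanted life.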